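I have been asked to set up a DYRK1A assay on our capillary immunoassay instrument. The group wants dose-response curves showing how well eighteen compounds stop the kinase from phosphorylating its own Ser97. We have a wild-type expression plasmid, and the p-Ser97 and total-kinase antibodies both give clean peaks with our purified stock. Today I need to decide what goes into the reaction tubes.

Normally I would strip the stock with lambda phosphatase and add ATP, but mature DYRK1A regains essentially no p-Ser97. The site is modified once, during folding, and a different detector cannot change that.

So I need protein that has yet to react. Cold expression keeps the baseline low, but wild type made that way stays low with ATP, apparently because activation-loop tyrosine phosphorylation must come first. I will mimic that step with Y319E, keeping Y319D as a backup. Acidic replacements at Tyr321 would only give me aggregates.

I will induce the GST- and Twin-Strep-tagged mutant from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C. After cold purification on Strep-Tactin and then glutathione resin, it stays on the beads and gets no phosphatase.

My first run will compare mutant and wild type after two hours at 37 °C, with and without 100 µM ATP. Only the mutant's peak should grow. I must also check that the capillaries tolerate my elution buffer. Since the mutant probably imitates the intermediate imperfectly, I will retest hits on wild type, dosing cells before induction.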